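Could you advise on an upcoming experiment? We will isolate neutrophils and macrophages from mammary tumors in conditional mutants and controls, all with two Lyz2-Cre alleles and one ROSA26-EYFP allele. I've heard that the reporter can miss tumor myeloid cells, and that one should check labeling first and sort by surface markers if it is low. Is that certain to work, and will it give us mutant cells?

Yes, the reporter can miss many of them, and yes, a controlled flow check will tell you what share it marks in your preparations. Sorting by surface markers is the first thing to try if that share is low, but it does not guarantee mutant cells.

In at least one orthotopic mammary model, your reporter arrangement labels roughly a fifth of tumor neutrophils when a stabilized β-catenin allele is also present. The lung share is greater. Tumor monocytes and macrophages are about half labeled, and alveolar macrophages almost completely so. Different groups get different results, which is why I would proceed as follows.

1. Grow tumors to your planned endpoint in about three reporter mice of each genotype. Healthy blood or spleen is no substitute, since neutrophil labeling is said to be higher there.
2. Prepare lung exactly as you prepare tumor, and use its alveolar macrophages as the positive control.
3. Add a Cre-negative animal with a tumor. Use it to place a separate YFP boundary for every population in both tissues, because their autofluorescence differs.
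4. Identify live cells with antibodies, using CD11b and Ly6G for neutrophils. That gate can also contain granulocytic myeloid-derived suppressor cells.
5. Calculate the YFP-positive fraction of each population.

Do not infer genotype from a lack of signal. Dark neutrophils might never have recombined the reporter, or they might have lost YFP through damage in the tumor or during dissociation. Neither explanation is settled, and darkness does not show that your floxed gene is intact. Comparing reporter-positive mutant and control cells is workable in alveolar macrophages with your allele doses, but its usefulness in poorly labeled tumor populations remains open.

For populations that label well, go ahead and calculate yields from your fractions. For the rest, try the surface-marker sort and measure the recombined fraction of your floxed allele by quantitative PCR before analyzing them as mutants.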